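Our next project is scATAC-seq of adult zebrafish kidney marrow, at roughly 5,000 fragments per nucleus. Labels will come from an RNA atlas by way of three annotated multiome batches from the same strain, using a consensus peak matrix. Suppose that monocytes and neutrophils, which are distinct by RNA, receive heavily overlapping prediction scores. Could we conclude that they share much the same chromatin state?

You would be inferring similarity from a failure to separate, with measurements that catch only a sliver of each cell. If each individual reveals a small, partly random selection of its features, different groups can overlap simply because the evidence about every member is weak.

With 5,000 fragments, most of your peaks will be empty in each nucleus. The overlap could therefore come from the input matrix, and you would be reporting a technical limit as shared biology.

In human marrow, transfer through a multiome bridge tends to be more accurate with gene activity scores than with peaks, probably because aggregation suppresses enough noise to pay for the lost enhancers. For zebrafish this is only a suspicion, but you can test it.

Sum fragments across each gene body and 2 kb upstream, treating multiome and query alike, and repeat the transfer through the same bridge. With labels harmonized, use each batch to predict the other two from ATAC alone, and compare the inputs by their average per-type error and by confusion between these two types. If gene activity separates them correctly, their chromatin differs. If neither input does, compare peak counts pooled within each RNA-defined type before claiming a shared state.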